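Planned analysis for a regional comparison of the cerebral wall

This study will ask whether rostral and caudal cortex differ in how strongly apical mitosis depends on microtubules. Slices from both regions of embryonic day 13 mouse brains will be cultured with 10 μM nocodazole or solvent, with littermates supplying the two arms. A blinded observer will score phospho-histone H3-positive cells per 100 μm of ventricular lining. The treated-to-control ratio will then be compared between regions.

Apical length will be measured in each region and accounted for before drug responses are compared. This treatment lengthens the apical surface of day 13 slices by roughly 20–30%, which lowers density by about a fifth even when mitotic number is constant. Any regional difference in lengthening could therefore pass for a difference in mitotic sensitivity.

The effect is not consistent between laboratories, so the observer will verify it in the scored material. For each region, the lining will be traced between fixed anatomical landmarks in matched littermate sections, giving E = treated length ÷ control length. Where the surface has lengthened, treated density × E will serve as a working correction. This product will be divided by the same region's unaltered control density.

E does not capture spreading perpendicular to the section, which also reduces the cells present in it. A corrected ratio slightly below one will therefore not count, by itself, as a defect in migration or mitosis.

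The regional test will use the corrected ratios, with raw ratios and E shown alongside.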